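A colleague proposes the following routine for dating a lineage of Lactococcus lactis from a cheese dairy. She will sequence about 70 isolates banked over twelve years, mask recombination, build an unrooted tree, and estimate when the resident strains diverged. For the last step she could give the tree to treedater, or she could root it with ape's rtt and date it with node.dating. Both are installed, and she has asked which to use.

Choose treedater, and let it search for the root itself. BactDating or LSD would also serve.

The weakness of the second option is that rtt can misplace the root. On simulated trees with a strict clock and constant population size, rtt followed by node.dating fails diagnostics roughly 20-40% of the time, against about 5% or less for treedater. Giving node.dating the correct root removes the excess, but giving it the correct rate does not. She could end up abandoning a sound clock model. A dairy population may not reproduce those percentages, so she should check her own fit.

The advantage belongs to treedater as a complete package, which differs in root search, dating algorithm and implementation. She should adopt it whole before mixing components.

If she wants to know whether rooting matters here, she can run node.dating twice with identical settings, once with the rtt root and once with treedater's, and compare diagnostics and divergence dates. The dates might barely move.

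I approve the treedater option, with posterior predictive and residual checks in DiagnoDating added and the residuals tested on pseudo-posterior trees.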